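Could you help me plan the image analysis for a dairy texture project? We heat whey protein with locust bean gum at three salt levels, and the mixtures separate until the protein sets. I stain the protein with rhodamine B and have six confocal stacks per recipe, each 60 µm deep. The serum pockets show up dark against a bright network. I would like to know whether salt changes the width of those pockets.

The standard route is to threshold the protein and compute local thickness in the pockets, but this treats every bright object as a wall. Coarsening can strand protein droplets in the serum, and one near a pocket's centre can halve the sphere that fits, even with perfect segmentation. If that happens in just one recipe, you will see a false salt effect.

Start by browsing the pocket interiors at every salt level. Correct for dimming with depth, segment, and keep that mask for protein volume fraction. In a duplicate, turn protein components entirely surrounded by serum into serum. Determine connectivity in 3D, since real strands look isolated in single slices, and inspect anything touching the stack edge.

Compare mean local thickness before and after. A salt effect that vanishes came from the droplets.

This fix is not well validated, so also measure pockets by hand, straight across any droplets, in both affected and clean stacks. Report those values, flagged as manual, where droplets blur into walls. If pockets outgrow your 60 µm depth, use in-plane widths for all recipes.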